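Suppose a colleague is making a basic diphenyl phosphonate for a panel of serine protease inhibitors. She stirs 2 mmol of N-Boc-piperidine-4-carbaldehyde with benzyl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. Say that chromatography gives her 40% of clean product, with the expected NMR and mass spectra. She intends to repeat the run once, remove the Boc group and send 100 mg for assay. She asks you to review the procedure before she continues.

Approve the procedure and let her repeat it as written. Boc-protected piperidine aldehydes give roughly 30–50% as diphenyl esters in this Birum-Oleksyszyn condensation, so 40% is an ordinary result.

A reviewer may remember that Boc protection can be a poor choice for this reaction. That concerns the open-chain precursors of lysine and ornithine analogues, in which a primary amine carries two Boc groups. Doubly protected 5-aminopentanal gives 5% or less, and the answer there is to condense 5-azidopentanal and reduce it afterwards. Her aldehyde has a single Boc group on a piperidine ring nitrogen, which is a workable substrate. She has no reason to change the protection.

The work should proceed as follows.

1. Combine the aldehyde, benzyl carbamate and triphenyl phosphite in dichloromethane in the same proportions as before, and add the catalytic copper(II) triflate.
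2. Stir for 16 hours at room temperature.
3. Work up the mixture, purify it on the same column system, and pool the clean product with the first batch.
4. Remove the Boc group with trifluoroacetic acid in dichloromethane, following the reaction in her usual way until the starting material is gone. The benzyl carbamate ordinarily stays in place during this brief treatment.
5. Evaporate the acid and solvent, isolate the piperidine as its trifluoroacetate salt, and record the normal characterisation data for submission.

The quantities also suit her purpose. At 30–50%, another 2 mmol run should supply 0.6–1.0 mmol of protected phosphonate, on top of the 0.8 mmol from the first. Together, that is several hundred milligrams, which leaves ample room for handling losses during deprotection and isolation. She should keep the Boc-piperidine aldehyde, run the second batch, and send her 100 mg for assay.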